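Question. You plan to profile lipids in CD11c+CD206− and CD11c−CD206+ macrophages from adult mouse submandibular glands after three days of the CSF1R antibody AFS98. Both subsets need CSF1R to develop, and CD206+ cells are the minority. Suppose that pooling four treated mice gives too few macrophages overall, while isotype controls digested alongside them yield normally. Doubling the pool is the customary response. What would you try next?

Model answer. A bad batch of collagenase is unlikely, since the controls yield normally. The difficulty is that one correction is being applied to two populations. Cells that require the same signal to develop can differ in how well they survive its brief withdrawal, and their combined number hides the difference.

Here, doubling might restore an adequate total and still leave one lipid sample unusable. We cannot even say which. AFS98 markedly depletes the CD11c+ cells, but results for CD206+ cells range between labs from relative sparing to heavy loss, for untested reasons. If spared, the former minority could be the easier subset to collect.

Since either subset can limit yield, I would next count each, in absolute numbers per gland, in a few treated and isotype mice on this exact regimen. Sections stained for IBA1 and CD163 should distinguish missing cells from poorly extracted ones. Meanwhile, I would budget on retaining only 5–20% of each. Once the counts are available, I would divide each subset's cell requirement, multiplied by 1.5 for safety, by its treated yield per mouse, round up, and pool the larger number.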